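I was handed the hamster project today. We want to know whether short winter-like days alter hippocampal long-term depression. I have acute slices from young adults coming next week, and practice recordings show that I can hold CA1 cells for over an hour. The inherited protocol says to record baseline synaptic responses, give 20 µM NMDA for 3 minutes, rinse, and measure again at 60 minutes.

That rinse worries me. Leftover NMDA probably keeps driving receptors once depolarization has unblocked them, and some cells may never repolarize. I could end up comparing only the hardiest neurons from each day length.

I'll prime a third line and go straight from NMDA into 100 µM APV for 5 minutes, keeping 1.3 mM magnesium and 1 mmol/L ascorbate in every solution. Blocking receptors only afterward should preserve depression. Controls will get APV alone. The support is qualitative and comes from mice, so I'll tally failed recoveries in my first hamster recordings.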